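Two batches of rabbits given an identical vaccine can make antibodies that differ in their potency against a parasite, for unknown reasons. Assaying one batch's sera more carefully will never show this, so a new vaccine compared with archived sera may be misjudged. In general, error bars omit whatever the repeats have in common.

Exercise.

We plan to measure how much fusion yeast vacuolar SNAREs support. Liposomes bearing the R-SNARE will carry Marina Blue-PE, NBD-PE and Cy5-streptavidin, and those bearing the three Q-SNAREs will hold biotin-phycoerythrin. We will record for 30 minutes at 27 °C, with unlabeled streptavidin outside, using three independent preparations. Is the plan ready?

Solution. Not yet. All three preparations share one assignment of probes, so their scatter leaves out its influence, just as one batch of rabbits hides differences between batches. A tight amplitude could therefore overstate or understate fusion. Unlike a cohort difference, this factor can be deliberately reversed.

Lipid mixing signals with vacuolar SNAREs can depend on which population is labeled. Content signals also do so with neuronal SNAREs and synaptotagmin-1 C2AB, although in yeast that remains a suspicion.

Make two more batches, putting the lipid dyes (1.5 mol% each) and Cy5-streptavidin with the Q-SNAREs, and biotin-phycoerythrin with the R-SNARE. Match corresponding batches for size, lipid concentration and protein incorporation, and run both pairings together. If they differ beyond preparation variability, report each, and quote neither as the extent of fusion.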